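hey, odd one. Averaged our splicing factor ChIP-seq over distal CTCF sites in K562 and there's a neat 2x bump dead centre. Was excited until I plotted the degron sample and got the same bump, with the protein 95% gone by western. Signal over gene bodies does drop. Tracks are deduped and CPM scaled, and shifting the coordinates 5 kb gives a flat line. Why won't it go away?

Your bump is probably background: CTCF sites are open and shear readily, so even deduped input can show a 2x bump. The gene body loss suggests the degron works, while the 5 kb shift only shows that the bump is local.

1. Plot matched input and ChIP/input over the CTCF sites, shifted sites and accessibility matched sites lacking CTCF. Equal ratios mean no detectable enrichment beyond input. Plot IgG too, though it can be too sparse to show the bias.
2. If the ratio still peaks, check for an input dip. Otherwise suspect nonspecific pulldown or antibody cross-reactivity, since both can exceed input. Try a second antibody, or tag ChIP with untagged cells as the control.
3. A resistant bound pool is less likely, but CPM can hide partial loss. Check with a chromatin fraction western and spike-in ChIP-qPCR.

Meanwhile, use the degron as your background and count only signal that drops as candidate binding. Highly transcribed genes can attract background, so check that their transcription hasn't dropped too.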